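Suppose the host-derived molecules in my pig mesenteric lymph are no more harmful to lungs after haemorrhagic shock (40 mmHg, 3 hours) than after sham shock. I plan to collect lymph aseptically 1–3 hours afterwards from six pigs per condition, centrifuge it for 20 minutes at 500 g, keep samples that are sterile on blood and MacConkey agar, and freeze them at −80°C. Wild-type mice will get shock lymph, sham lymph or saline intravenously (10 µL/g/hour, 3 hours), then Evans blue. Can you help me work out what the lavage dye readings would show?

Sterile cultures and a 500 g spin don't exclude endotoxin, which could leak from the shocked gut and activate TLR4 in your mice. What matters is whether they could receive enough to make their lungs leak.

Each mouse gets 30 µL/g, or 0.75 mL for a 25 g animal. Even allowing a generous 1–10 ng/mL of endotoxin in shock lymph, that is roughly 0.03–0.3 µg/kg. Mice are quite resistant to endotoxin, and a clear lung leak after intravenous dosing generally takes something of the order of milligrams per kilogram. You would be thousands of times short, so endotoxin is very unlikely to separate the groups.

On your assumption, lavage Evans blue should be about the same after shock and sham lymph, within animal-to-animal scatter. Both should be low and near the saline value. Any modest effect of infusing pig protein would be shared by the two lymph groups, leaving a shock-to-sham ratio close to 1.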